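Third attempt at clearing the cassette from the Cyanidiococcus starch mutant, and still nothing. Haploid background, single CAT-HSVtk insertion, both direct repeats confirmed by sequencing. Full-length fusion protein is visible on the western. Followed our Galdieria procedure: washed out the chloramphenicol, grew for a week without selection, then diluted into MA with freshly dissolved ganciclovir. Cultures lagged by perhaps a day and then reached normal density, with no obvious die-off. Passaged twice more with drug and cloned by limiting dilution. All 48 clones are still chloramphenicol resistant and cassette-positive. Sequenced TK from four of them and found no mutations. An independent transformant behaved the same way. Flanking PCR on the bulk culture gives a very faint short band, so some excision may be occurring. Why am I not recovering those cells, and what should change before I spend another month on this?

Ganciclovir is almost certainly the problem. It works in Galdieria but only slightly slows Cyanidiococcus carrying CAT-HSVtk, for reasons that aren't known. Your one-day lag, intact TK and identical behaviour in two transformants all fit. Excision is probably happening, but those cells gain too little advantage. If they make up 0.1% of the culture, 48 clones would usually miss them. I'd stop passaging and do the following.

1. Switch to 5-fluorodeoxyuridine (FUdR, not 5-fluorouracil or 5-FOA) at 10 µg/mL in chloramphenicol-free MA. HSVtk converts it to FdUMP, which kills by inhibiting thymidylate synthase. The dose may differ in your background, so grow wild type and the cassette strain side by side from an OD750 of about 0.05, with twofold steps around 10 µg/mL and no-drug controls. By day 7, you want most cassette-bearing cells dead while wild type survives.

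2. If no dose discriminates, try another HSVtk substrate such as brivudine, then suspect the fusion. A western shows protein, not kinase activity. If your CAT carries a chloroplast transit peptide, TK may also be in the wrong compartment. Express TK separately in the cytosol, between the same repeats. If a drug works only briefly, try refreshing it every two or three days, as hot acidic medium may degrade it.

3. Check that the short band is real. Template switching between direct repeats can produce it during PCR, and sequencing won't distinguish that from true excision. Run the intact donor plasmid at a comparable copy number as a control. If it gives the same band, your excision rate is unknown.

Alongside the dose check, repeat the week of outgrowth, then counterselect at least ten million cells at low density. Expect a crash and keep the apparently dead culture, as recombinants grow out at about day 21. Then clone and confirm chloramphenicol sensitivity, the short product and loss of TK, since a TK mutation could also allow survival.

If the band is real, you can also rescue the existing culture without a drug by screening pools of about 100 cells by PCR and subdividing the strongest positives.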